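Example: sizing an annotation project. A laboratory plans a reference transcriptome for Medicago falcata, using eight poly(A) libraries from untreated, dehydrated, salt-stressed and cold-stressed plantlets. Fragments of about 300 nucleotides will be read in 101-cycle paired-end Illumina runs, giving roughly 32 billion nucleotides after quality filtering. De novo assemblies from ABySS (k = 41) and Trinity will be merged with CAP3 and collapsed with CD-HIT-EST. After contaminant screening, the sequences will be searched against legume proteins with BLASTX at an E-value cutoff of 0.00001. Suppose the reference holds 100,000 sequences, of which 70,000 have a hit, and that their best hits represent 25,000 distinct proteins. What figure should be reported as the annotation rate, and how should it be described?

A plantlet being dried, salted or chilled changes its transcription within minutes to hours, and it keeps responding during harvest until it is frozen. A cold-treated plant left on the bench could therefore lose some of its cold response. That matters for expression comparisons, but here it would have to add or remove thousands of sequences, with an unusual hit rate, to shift the percentage much. With four conditions pooled, that is unlikely, and the fraction would still correctly describe the reference you built.

Each transcript is then fragmented and reassembled, and may emerge as several partial contigs, alleles or isoforms, even after CAP3 and CD-HIT-EST. That redundancy is probably considerable, with 2.8 matched sequences per distinct protein. It prevents you from treating sequences as genes, but doesn't invalidate a rate per sequence.

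Report 70%, described as follows: "Of 100,000 assembled sequences, 70,000 (70%) had a BLASTX hit to legume proteins at an E-value cutoff of 0.00001, with best hits representing 25,000 distinct proteins." Name the database and version. This is annotation by similarity, so it doesn't establish function or completeness. Keep the 25,000 as a separate count, since dividing it by 100,000 would mix proteins with assembled sequences.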